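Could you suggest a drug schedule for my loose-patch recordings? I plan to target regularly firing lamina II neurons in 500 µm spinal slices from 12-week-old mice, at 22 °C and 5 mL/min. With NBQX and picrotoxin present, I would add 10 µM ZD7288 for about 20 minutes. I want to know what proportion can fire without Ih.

Give the ZD7288 90 minutes. In slices like yours it can need well over an hour to remove nearly all of Ih, so cells firing at 20 minutes may simply be using what is left.

Record your control rate during the last five of 30 minutes in the synaptic blockers. Leave them in, add ZD7288, and measure again at 85–90 minutes, scoring 20% of control or less as inhibited. Interleave equally long vehicle recordings to account for rundown. Calculate your resistant proportion from that final window only.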